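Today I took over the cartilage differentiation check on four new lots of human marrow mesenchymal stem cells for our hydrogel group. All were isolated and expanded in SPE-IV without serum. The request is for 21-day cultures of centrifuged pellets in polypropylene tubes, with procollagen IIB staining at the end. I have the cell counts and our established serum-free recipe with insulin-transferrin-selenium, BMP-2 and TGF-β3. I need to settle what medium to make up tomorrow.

Does this job need 5% expansion medium carried through induction? I'd add that if these serum-free marrow cells were being dispersed in agarose, where they can die in ordinary pellet medium, perhaps for lack of contact and anchorage. But the request is for pellets from start to finish, and pellets survive and differentiate without the addition. So I'll make our established recipe as written, spin the cells down, feed them on the normal schedule and stain each lot for procollagen IIB on day 21.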